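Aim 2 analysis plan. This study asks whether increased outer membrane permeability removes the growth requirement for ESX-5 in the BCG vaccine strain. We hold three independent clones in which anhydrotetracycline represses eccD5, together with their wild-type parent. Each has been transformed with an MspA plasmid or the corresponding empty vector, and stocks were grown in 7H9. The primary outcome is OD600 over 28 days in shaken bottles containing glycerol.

We will test rescue with neither copper nor zinc added. At 7H9 levels, either can inhibit a porin-expressing knockdown, so both standard and copper-free broth risk understating rescue. The evidence is limited to one M. tuberculosis strain, with no known toxicity threshold.

1. We will dissolve, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, then add 0.5% glycerol and 0.01% tyloxapol. Iron, albumin enrichment and Tween will also be omitted.

2. Because even wild type will grow more slowly and plateau lower, comparisons will stay within a medium. If growth is inadequate, we will first restore 40 mg/L ferric ammonium citrate, as iron should be tolerated.

3. Repressed arms will receive 100 ng/mL anhydrotetracycline for three days beforehand. All cultures will be washed and started at OD600 0.01, with the drug renewed in repressed arms at inoculation and weekly.

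4. Every strain will be grown with and without drug, alongside glycerol-free controls. Antibiotic selection will be identical, since copper chelation by kanamycin could conceal sensitivity.

5. Parallel bottles will receive one supplement each: 1 mg/L copper sulfate pentahydrate, 1 mg/L zinc sulfate heptahydrate or 40 mg/L ferric ammonium citrate. These will establish what BCG tolerates.

6. We will examine unrepressed clones first. If MspA delays them relative to empty vector, we will investigate metals before scoring rescue. Normal growth of wild type with MspA will not override this, since it is expected even in inhibitory medium.

7. We will declare rescue if repressed MspA clones match unrepressed controls, repressed vector clones remain inhibited, and nothing grows without glycerol. Immunoblots must confirm continued EccD5 depletion, and the lipid PDIM must be present, because losing it raises permeability independently. Late outgrowth will be treated as possible adaptation or suppressor mutation.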